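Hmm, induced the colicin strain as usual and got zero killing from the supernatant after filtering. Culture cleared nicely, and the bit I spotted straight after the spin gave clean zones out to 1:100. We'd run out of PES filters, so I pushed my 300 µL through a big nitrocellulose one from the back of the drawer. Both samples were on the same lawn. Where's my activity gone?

It's almost certainly stuck to the filter. Nitrocellulose binds protein strongly, and 300 µL over a large membrane can lose practically everything. Your unfiltered sample shows that induction and the lawn were fine.

1. If you have any spun supernatant left, use that. Otherwise, induce again and spin for 10 minutes at full speed in a microfuge.
2. Borrow a small 0.22 µm PES, cellulose acetate or low-binding PVDF filter, ideally 4 or 13 mm. Put through a millilitre or more if you can, and discard the first few drops.
3. If there are no suitable filters, vortex the supernatant with a few drops of chloroform, spin, and take the aqueous layer. Let the residual solvent evaporate in the fume hood. Colicins generally tolerate this, but include treated medium as a control and plate a little to check sterility.
4. Spot tenfold dilutions from before and after treatment on the same lawn. Matching endpoints confirm that the nitrocellulose was the problem.

The only other explanation worth considering is that surviving producer cells made the zones in your unfiltered sample. That's unlikely with clean zones out to 1:100, but look for growth within the spots if activity also disappears with a low-binding filter or chloroform.

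Don't bother trying to recover it from the membrane, as a fresh prep is more reliable.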